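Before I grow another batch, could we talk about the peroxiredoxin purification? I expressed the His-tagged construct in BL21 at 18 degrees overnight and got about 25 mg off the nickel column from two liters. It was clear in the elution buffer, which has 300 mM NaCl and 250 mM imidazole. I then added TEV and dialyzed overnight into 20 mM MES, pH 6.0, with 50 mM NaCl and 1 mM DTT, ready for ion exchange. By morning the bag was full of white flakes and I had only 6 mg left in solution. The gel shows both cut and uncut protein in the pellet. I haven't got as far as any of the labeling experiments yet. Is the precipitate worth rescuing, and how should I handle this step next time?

I wouldn't rescue it, since refolding is rarely worthwhile with expression this good. Spin the remaining 6 mg and check it by gel filtration and activity.

Most likely, pH 6.0 is near your protein's pI, and low salt made matters worse. Both forms precipitated, so cleavage is unlikely to be responsible. Leached nickel may have contributed.

Next time, add 1 mM EDTA to the eluate and cleave at 1 to 2 mg/mL while dialyzing cold into 25 mM HEPES, pH 7.5, 300 mM NaCl, 5% glycerol and 1 mM DTT. Remove the EDTA and DTT, pass it back over nickel, and finish with gel filtration.

First, test small aliquots overnight at pH 6, 7.5 and 8 with 50 or 300 mM NaCl. If you still need ion exchange, try Q resin at pH 8, diluting just before loading.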